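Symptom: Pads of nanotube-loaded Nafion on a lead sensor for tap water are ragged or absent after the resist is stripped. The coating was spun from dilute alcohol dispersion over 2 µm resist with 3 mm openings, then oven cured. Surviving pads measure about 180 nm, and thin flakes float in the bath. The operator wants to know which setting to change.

Remedy: Raise the resist to 15–20 µm first. Although 2 µm comfortably exceeds the cured coating, the wet layer is tens of micrometres deep. It probably covers low walls until it sets into one skin, which then drags pads off. Taller walls break the surface earlier, leaving each opening to dry on its own.

Verification: No published comparison establishes the necessary height, so try your smallest openings on a coupon, confirm that the baked resist strips, and count intact pads. If coating still spans the walls, deposit less before considering thinner resist.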